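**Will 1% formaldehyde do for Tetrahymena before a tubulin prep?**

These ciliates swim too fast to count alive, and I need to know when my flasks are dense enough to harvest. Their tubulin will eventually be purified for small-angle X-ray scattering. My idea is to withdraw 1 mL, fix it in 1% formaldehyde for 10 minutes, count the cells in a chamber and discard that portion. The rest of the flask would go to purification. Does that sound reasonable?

**Best answer:** Yes. That dose causes trouble when you add it to purified tubulin and then measure size or shape, because the protein aggregates within 10 minutes and looks bigger than it was. Your fixed portion is only counted and thrown away. A cell still counts as one cell whatever shape its proteins take, and the tubulin for scattering comes from the unfixed remainder. Fix the milliliter as you describe, correct the count for the added volume, and harvest when you reach your target density.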